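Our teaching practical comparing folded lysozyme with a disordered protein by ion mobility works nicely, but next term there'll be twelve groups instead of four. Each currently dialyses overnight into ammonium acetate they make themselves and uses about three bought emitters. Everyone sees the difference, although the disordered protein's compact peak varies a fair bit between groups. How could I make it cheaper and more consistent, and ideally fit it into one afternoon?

I'd drop the student dialysis and give everyone aliquots from one centrally prepared batch. Differences in homemade buffer and overnight degradation are likely sources of your variation, and this removes both.

1. Make one batch of ammonium acetate at the concentration that already works, and check its pH. If your disordered protein has oppositely charged regions, stronger buffer or leftover salt can screen their attraction and shrink the compact peak, so if that peak is weak, try about 20 mM before term.
2. Exchange both proteins into it in the cold, measure their concentrations, and freeze single-use aliquots at about 10 times the working concentration. Test a thawed one before term.
3. Have students dilute to 5 to 10 µM in the shared buffer. If buffer exchange is a learning objective, spin columns take about 15 minutes but cost more.
4. Issue one emitter per protein, with shared spares, and spin samples for five minutes to reduce clogging. With a puller available, homemade tips and a platinum wire are much cheaper.
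5. Fix the source and mobility settings at gentle values, and have everyone compare the same charge state, since the compact peak is sensitive to both activation and charge.

Instrument time will be the bottleneck: twelve 15-minute slots take three hours without mishaps. Pairing groups into six 25-minute slots is more forgiving and needs only about 12 emitters plus spares, close to what you use now. Keep a reference dataset for waiting groups to analyse, and for anyone whose spray fails.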